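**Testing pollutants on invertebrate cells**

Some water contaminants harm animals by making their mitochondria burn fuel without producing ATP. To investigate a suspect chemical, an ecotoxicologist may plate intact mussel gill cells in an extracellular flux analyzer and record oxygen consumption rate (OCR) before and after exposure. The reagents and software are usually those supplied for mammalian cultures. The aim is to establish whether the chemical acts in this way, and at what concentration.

Oxygen consumption that persists after rotenone plus antimycin A can be treated as non-mitochondrial only if those inhibitors work in the preparation. Intact germinal layer cells of the tapeworm Echinococcus multilocularis can show no response to them, yet still respond to the uncoupler FCCP. In such a case, routine subtraction puts mitochondrial respiration near zero and destabilizes any ratio divided by it. This observation comes from a single laboratory and should not be presumed to hold for mussels.

Begin, therefore, by comparing the inhibitors with vehicle in gill cells, and verify the stocks on mammalian cells. A fall to a clear plateau justifies the ordinary correction. An unchanged trace leaves the mitochondrial share unknown, and both the injection and the subtraction should then be dropped.

In that event, give oligomycin, followed by pollutant, FCCP or solvent in separate wells. Across this second injection, calculate (OCR after − OCR before) / OCR before, ensuring that the denominator is well above cell-free background. Titrate each chemical separately. A rise supports uncoupling when TMRE staining also shows a loss of membrane potential.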